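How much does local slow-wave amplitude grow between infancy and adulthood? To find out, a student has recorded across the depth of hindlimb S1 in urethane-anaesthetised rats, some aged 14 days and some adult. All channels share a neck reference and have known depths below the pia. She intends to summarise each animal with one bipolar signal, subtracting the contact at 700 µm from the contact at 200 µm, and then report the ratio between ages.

A ratio taken from that pair would confuse growth of the wave with movement of its reversal. To see why, write the voltage as V(z,t) = a(t)f(z), where a is the wave's time course and f its depth profile. The bipolar signal is a(t)[f(200) − f(700)].

The profile f is negative near active sinks and positive where current returns. Adult middle-layer sinks make it cross zero near 400 µm and reach its most negative value in layer V. The two terms have opposite signs, so their magnitudes add.

At days 14–16, middle-layer currents are immature and layer VI dominates. Now f crosses zero gradually around 750–900 µm, so both terms are positive and partly cancel. Juvenile waves really are weaker, but this pair misses their negative pole altogether. Scaling the depths down cannot help, since layer thickness is already adult-like.

Instead, find each animal's trough in mean squared voltage at 0.5–3 Hz, verify the sign change, and subtract across it. In pups, start near 200 and 1,500–1,600 µm. Those depths are estimates, so inspect each profile and flag any without a clear deep peak.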